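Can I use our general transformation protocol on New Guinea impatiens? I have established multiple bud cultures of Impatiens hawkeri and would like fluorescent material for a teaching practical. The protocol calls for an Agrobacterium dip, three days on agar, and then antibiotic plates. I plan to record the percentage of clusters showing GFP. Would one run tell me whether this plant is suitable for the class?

A poor result from that run would not tell you much. In the related Impatiens walleriana, bud clusters show little or no GFP after two or three days of co-culture, yet roughly a third can be expected to express it after six or seven. You could abandon a workable plant just by adding antibiotics too soon.

To try longer periods, replace the agar with barely damp filter paper, using about 40 µL of inoculation medium for ten drained clusters in a 100 mm dish. On walleriana, this curbs bacterial growth for as long as ten days. Keep the dishes dark at 24°C and watch that the tissue does not dry out.

Do not assume six days suits your species, though. Support is limited even in walleriana, peony prefers about three days, and larch callus can be overrun by four. Assign four plates each to three, five, six, seven and nine days, and repeat the series. Count fluorescent, brown and overgrown clusters at a common interval from inoculation. For your class, take the earliest transfer day that gives nearly the highest expression with healthy regrowth.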